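When does a cell marker stop meaning one kind of cell?

A pair of surface markers purifies glial progenitors from spinal cord. In embryonic rat dorsal forebrain, the same pair collects mostly neurons, which share the profile there. The sorter reports excellent purity while neuronal transcripts are credited to progenitors.

Antibodies against CD4 remove helper T cells from mice. They can also slow one transplanted myeloma, probably because it carries CD4 too, so protective T cells may look useless.

In both cases, a trusted label seems to name one population but can reach another.

**Exercise**

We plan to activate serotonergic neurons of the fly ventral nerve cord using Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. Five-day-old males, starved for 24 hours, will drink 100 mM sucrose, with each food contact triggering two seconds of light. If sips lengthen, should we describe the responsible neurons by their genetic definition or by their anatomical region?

**Solution**

A marker rule is standing in for a location. Such rules select every cell that satisfies them, and the intended cells get all the credit. Here teashirt (tsh) corresponds to the surface markers, and cord neurons to the progenitors or T cells. Any brain neuron that passes the rule could have its effect mistaken for the cord's.

This intersection does leave a few, in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters, and the SEL cells lie where known sugar-responsive neurons do. Choose the genetic definition. Image the tagged effector with serotonin co-staining in several flies of the test genotype. If that confirms the pattern, write: "Activating Trh/tsh neurons, comprising cord cells and a few SEL and PLP cells, lengthened sips in starved flies."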